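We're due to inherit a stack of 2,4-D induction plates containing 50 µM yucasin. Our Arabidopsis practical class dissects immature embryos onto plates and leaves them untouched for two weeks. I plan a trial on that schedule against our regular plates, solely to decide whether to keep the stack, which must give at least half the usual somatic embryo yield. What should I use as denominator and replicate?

Best answer: Sustained drug exposure with a growth readout always raises the possibility that injury is being scored as specific inhibition. High doses of some AMPK activators, similarly, impair mitochondria and so exaggerate what direct activation of that energy sensor does.

Injury is quite possible here. Fresh explants can all die on yucasin, which is why anyone testing the need for auxin synthesis gives them one day without it and confirms survival.

To be misled, though, you would have to attribute the loss to a mechanism. You only want to know whether these plates work on the class schedule, and dead or merely barren explants count equally against them. Plate directly as planned, divide somatic embryos by all explants plated, and treat each plate as a replicate, spread over several dissections.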